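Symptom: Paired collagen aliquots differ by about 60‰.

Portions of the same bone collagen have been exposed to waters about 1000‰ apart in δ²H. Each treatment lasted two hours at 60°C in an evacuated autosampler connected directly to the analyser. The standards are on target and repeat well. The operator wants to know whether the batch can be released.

Likely cause: This is normal behaviour. Online equilibration under these conditions exchanges about 6% of collagen hydrogen, or roughly 5–10%. The gap only looks small beside the published 17–25%, which comes mostly from offline work and may include re-adsorbed moisture. That range is a poor benchmark even when halved.

Action: Calculate each sample's fraction as f = aliquot difference / (α × water difference), stating α, the fractionation factor between exchangeable hydrogen and water.

- If f is roughly 5–10% and standards repeat to about 2.5‰, accept the run. Do not extend equilibration or search for leaks.
- If f is near zero, check vapour delivery.
- If f is well above 11%, check for residual moisture or contamination.

Correct each sample with its own f, using δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), where δexchangeable = α(δwater + 1000) − 1000.

Limits: Laboratories report mixed results, and the moisture explanation is unproven. Confirm these ranges with repeat collagen pairs on your instrument, and do not apply them to offline or hotter treatments.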